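A fish biologist would naturally assume that sperm, once fixed, keep their size. Yet Russian sturgeon sperm heads swell in the common Diff-Quik stain, for reasons unknown. Briefer staining spares the heads but leaves the tails almost invisible, so measuring both takes a different stain.

A neuroscientist might likewise trust a fixed fly brain whose nerve branches look intact. But the fine protrusions on certain clock neurons are gone, probably because fixation holds such slender membranes poorly. They have to be counted in fresh tissue.

The mechanisms may differ, but in both cases a routine preparation changes the feature being measured. We ask users to keep this in mind for requests like the following.

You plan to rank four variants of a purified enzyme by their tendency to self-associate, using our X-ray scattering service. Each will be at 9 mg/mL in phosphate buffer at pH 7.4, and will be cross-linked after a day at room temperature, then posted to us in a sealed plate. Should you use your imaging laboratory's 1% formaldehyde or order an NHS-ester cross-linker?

Your ranking would rest on processed samples, and processing that joins molecules can manufacture association. The cross-linker is your stain or fixative, and particle size is your head width or protrusion count. Expect any error here to be upward, so that a well-behaved variant could be discarded as sticky. As with the sperm, easing off has a price: 0.1% formaldehyde largely preserves scattering for about 20 minutes, but yields severalfold fewer identified links.

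We recommend ordering the ester BS³. At 1-10 mM it leaves curves essentially unchanged for up to an hour, whereas 1% formaldehyde can aggregate purified proteins and disrupt their assemblies within 10 minutes. Dissolve BS³ just before use, apply 1 mM for 30 minutes, and quench with 20-50 mM Tris, pH 8. Confirm linkage on a denaturing gel. For the pilot, send each variant untreated as well, with matched buffers, and we will reject any treatment that raises its low-angle intensity.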